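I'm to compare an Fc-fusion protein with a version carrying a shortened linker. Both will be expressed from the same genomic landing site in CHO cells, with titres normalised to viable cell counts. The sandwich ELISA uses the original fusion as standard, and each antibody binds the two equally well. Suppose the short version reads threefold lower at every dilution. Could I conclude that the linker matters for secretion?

Integration position would be the first objection, but the shared landing site removes it.

What bothers me is that I'd be changing the thing measured while assuming that signal per molecule stays put. Recognition depends on local features, so material can be plentiful and barely register. I remember this from heparan sulfate: binding of the probe antithrombin can vanish while most of the sugar's 3-O-sulfate remains, because the probe sees only certain motifs.

My probe is the antibody pair working together, and the short fusion is the form it might see badly. I could invent a secretion defect. For this untested pair the bias might also go upward, or be absent.

Do the affinities rescue me? No, because neither describes binding to protein already captured. A shared standard can put a variant out by about fourfold, possibly through a capture-induced change in another domain. Agreement across dilutions doesn't help, since a constant factor preserves it.

So I couldn't conclude anything yet. I'll purify both fusions from the same process, quantify them by A280, and run both series in spent medium on one plate. Each supernatant gets read against its own fusion. Only a difference that remains will need a biological explanation.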